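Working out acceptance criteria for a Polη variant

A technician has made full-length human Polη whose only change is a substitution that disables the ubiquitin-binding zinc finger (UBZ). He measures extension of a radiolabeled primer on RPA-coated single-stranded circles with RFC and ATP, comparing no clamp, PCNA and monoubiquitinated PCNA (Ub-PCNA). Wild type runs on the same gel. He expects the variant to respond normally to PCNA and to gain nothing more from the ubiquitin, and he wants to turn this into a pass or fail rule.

His expectation is right, as a simple bookkeeping model shows. Write extension without a clamp as B. With loaded PCNA it becomes B × P, where P is the net effect of the clamp. With Ub-PCNA it becomes B × P × U, where U is the additional effect of ubiquitin.

P combines two influences. Loading seems to make the primer end less accessible, while the internal PCNA-interacting boxes, PIP1 and PIP3, overcome this and allow stimulation. When all three PIP boxes are lost, P falls below one and even an intact UBZ cannot rescue extension. Such a protein is inhibited by both clamps.

Here the only substitution is in the UBZ, so every PIP box remains and that problem does not arise. P should exceed one, and the loss of ubiquitin binding should bring U to about one. The ordinary comparison applies.

1. Combine 1 nM polymerase, 1.3 nM template, 360 nM RPA and 10 nM RFC in buffer containing 50 mM NaCl, 10 mM magnesium chloride, ATP and dNTPs. Include 20 nM clamp trimer where required.
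2. Incubate for 10 minutes at 30°C and separate the products on a denaturing gel.
3. Determine the fraction of primers extended past a fixed length, keeping the signal below saturation so that a further increase would be visible.
4. Compare B with a reference preparation to judge catalytic activity.
5. Calculate P = PCNA value / no-clamp value, and U = Ub-PCNA value / PCNA value.
6. Check that wild type gives both P and U above one. This confirms loading and shows that the assay can detect ubiquitin's contribution.
7. Pass the variant if B is normal, P is above one and U is about one.

The known patterns are only qualitative, so take tolerances from replicates of verified protein. For this variant, a decrease with PCNA would be a reason to investigate the preparation.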